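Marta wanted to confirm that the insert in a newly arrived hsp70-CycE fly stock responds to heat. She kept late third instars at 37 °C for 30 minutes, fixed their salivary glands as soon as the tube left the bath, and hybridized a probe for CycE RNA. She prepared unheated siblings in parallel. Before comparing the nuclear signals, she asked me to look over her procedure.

Her procedure is sound. A 37 °C shock causes trouble when gland nuclei must later enter S phase together, probably because they recover unevenly from a general block of transcription. That job calls for 35 °C. Marta fixed her glands at the end of the heating, so there was no recovery period in which cells could drift apart. She is measuring transcription from the hsp70 promoter, which is strongly active at 37 °C. She should keep her conditions and compare heated and unheated glands at identical microscope settings.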